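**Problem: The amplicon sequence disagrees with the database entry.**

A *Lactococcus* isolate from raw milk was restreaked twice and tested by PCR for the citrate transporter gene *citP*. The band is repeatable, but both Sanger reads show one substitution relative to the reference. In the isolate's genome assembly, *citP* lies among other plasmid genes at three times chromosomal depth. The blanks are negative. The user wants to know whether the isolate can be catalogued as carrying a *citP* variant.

A hasty verdict of "possible contaminant" would discard a real carrier. That suspicion belongs to cases where an isolate from a mixed community has only a band and an amplicon sequence in its favor. PCR can amplify template present at far less than one copy per genome, even after repeated restreaking, and the product will still read as the right gene.

Here the gene has already been found in the genome sequence, with recognizable neighbors and at greater depth than the chromosome. Trace DNA could not supply that share of the reads. Carriage is established, and qPCR is unnecessary.

Handle the mismatch in the usual way.

1. Trim the primer sequences and poor-quality ends from both reads.
2. Check that each strand shows a single clean peak at the changed position.
3. Compare that base with the assembly.
4. Translate the sequence to see whether the encoded protein changes.

If the reads and assembly agree, catalogue the isolate as carrying a *citP* variant and record the substitution.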